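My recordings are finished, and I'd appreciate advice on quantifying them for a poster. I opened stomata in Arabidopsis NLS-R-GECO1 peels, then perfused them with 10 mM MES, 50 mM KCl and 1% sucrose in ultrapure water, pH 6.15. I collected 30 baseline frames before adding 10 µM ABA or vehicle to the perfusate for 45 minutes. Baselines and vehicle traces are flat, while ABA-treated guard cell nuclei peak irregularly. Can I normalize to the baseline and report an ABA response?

Guard cell nuclei can fluctuate without hormone when bathed in the 20 µM CaCl₂ of opening buffer, even with 50 mM KCl present. Your perfusate had no added calcium and your controls are flat, so go ahead as planned.

Average the 30 initial frames to obtain F₀ and plot (F − F₀)/F₀. Score peaks that go up and down by at least 0.5, making sure this exceeds your noise, and calculate trapezoidal areas. Show both measures beside the vehicle values. Irregular timing is normal for an ABA response.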